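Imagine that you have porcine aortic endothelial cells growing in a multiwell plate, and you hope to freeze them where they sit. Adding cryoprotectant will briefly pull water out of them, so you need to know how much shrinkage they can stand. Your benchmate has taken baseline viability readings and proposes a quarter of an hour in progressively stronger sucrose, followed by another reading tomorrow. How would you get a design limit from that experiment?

First, I would give half of the treatment wells to sodium chloride. You may object that salt brings ionic injury, while sugar merely shrinks things. Yet sucrose can be the more destructive of the two for attached endothelium at the same nominal osmolality. Test only sugar and you may be too cautious. Test only salt and you may promise safety that a sugar solution won't deliver.

So build two matching ladders in one buffer, from 500 to 4000 milliosmoles per kilogram, and expose them together. For each well, divide tomorrow's signal by today's, then divide by that ratio for washed isotonic controls.

Do the curves coincide? Then shrinkage is a reasonable explanation. Do they part? Look for lost cells and use the osmometer, because concentrated sucrose gives more osmolality than its molality suggests. Labs disagree about this gap, so establish its size and direction yourselves.

Finally, stay where both curves remain high. If you chose 1500, with isotonic at 300, your floor would be one fifth of the osmotically active volume. Confirm it with the full cryoprotectant procedure.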